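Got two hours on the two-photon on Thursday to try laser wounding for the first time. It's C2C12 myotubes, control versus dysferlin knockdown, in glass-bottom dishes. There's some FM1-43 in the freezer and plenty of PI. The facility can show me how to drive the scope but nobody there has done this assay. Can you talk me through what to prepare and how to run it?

Use the FM1-43, the standard dye for this assay. It enters through the wound until the membrane reseals, so knockdown myotubes should keep brightening after controls level off. PI is a workable backup, but its signal depends on where the nuclei lie.

Beforehand, confirm the knockdown and prepare three dishes per group plus a practice dish. Bring HEPES-buffered Tyrode's with 2 mM calcium, and a calcium-free batch with 1 mM EGTA.

- Rinse each dish just before imaging, add 2.5 µM dye in calcium buffer and leave it on.
- Use a 40x or 60x immersion objective. Image at 488 nm if available, or around 900 nm at low power, leaving plenty of detector headroom.
- On the practice dish, target a 1 to 2 µm spot on a myotube edge at about 800 nm. Increase power or exposure until you get local dye entry that plateaus, then lock the settings.
- Record five baseline frames, wound, then image every five seconds for three minutes.
- Alternate groups, aiming for eight similarly sized myotubes each. Finish with control cells in EGTA buffer plus dye, which should fail to reseal.

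Allow the first 30 minutes for finding the dose, since excessive wounds overwhelm both groups. Afterwards, plot background-subtracted ΔF/F0 in an identically sized region around each wound.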